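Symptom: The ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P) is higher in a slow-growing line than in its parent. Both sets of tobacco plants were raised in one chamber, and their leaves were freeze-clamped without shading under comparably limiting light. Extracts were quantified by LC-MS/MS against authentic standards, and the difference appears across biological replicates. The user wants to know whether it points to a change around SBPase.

The usual first move is to divide total SBP by total S7P for each plant and compare the lines, and here that is the right one.

Totals mislead when much of the SBP signal lies outside the Calvin–Benson cycle, as a separate pool or a compound that the instrument cannot distinguish. This happens in cassava and maize, where a large share stays unlabelled in ¹³CO₂ however good the calibration. These plants are tobacco, in which SBP labels along with the other intermediates. Nothing described calls for a correction factor or a new labelling experiment.

Confirm that both peaks fall within the calibrated range, then report the ratios with their uncertainty. Look at the two amounts separately to see whether SBP rose, S7P fell, or both. Because slow growth can alter leaf composition, compare those amounts per unit of fresh weight, chlorophyll and protein.

Read the higher ratio as suggesting a changed balance between SBPase and the surrounding enzymes. To claim flux control, measure how assimilation responds when SBPase activity is altered.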